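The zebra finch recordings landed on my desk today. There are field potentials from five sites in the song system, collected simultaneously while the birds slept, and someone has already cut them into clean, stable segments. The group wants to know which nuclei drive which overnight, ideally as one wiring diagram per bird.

My reflex is partial directed coherence (PDC), but neurons have thresholds. A couple of nonlinear links could fill that linear estimate with invented connections, even between unrelated nuclei, and phase-shuffled surrogates wouldn't protect me. I'll run partial mutual information on mixed embedding (PMIME) alongside it, since that handles nonlinearity. Should PDC give a far denser, very different graph, I won't trust any part of it. PMIME can itself stumble if sleep rhythms confine coupling to particular bands. Other groups report mixed experiences, so I'll first try both on finch-like simulations with known wiring.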